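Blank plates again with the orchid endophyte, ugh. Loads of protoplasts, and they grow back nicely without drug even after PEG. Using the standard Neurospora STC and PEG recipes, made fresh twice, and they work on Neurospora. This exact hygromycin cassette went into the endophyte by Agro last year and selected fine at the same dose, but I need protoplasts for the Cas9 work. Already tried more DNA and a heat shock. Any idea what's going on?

My best bet is that the Neurospora buffers don't suit this fungus, and I'd test the sugar in the STC and PEG first. Surviving PEG doesn't mean taking up DNA, and a sugar that supports good regeneration can give almost no transformants. In Ilyonectria, mannitol can work where sorbitol and sucrose fail, for unknown reasons. Your fungus may differ, so compare all three at matched molarity in both solutions, each with 20, 40 and 60% PEG 4000, since either factor being wrong can hide the right combination.

Start with 200 g/L mannitol (1.1 M), 50 mM Tris pH 8.0 and 50 mM calcium chloride, with 40% PEG made in that buffer. It's near saturation, so warm to dissolve and watch for crystals. Use about ten million protoplasts per tube, keep DNA and plates constant, and choose by transformant count. Then compare 10 and 50 mM calcium.

The drug could also be killing transformed protoplasts before they express resistance. Agro transformants have intact walls and days of drug-free co-cultivation, so the same dose can be much harsher on protoplasts. If you aren't already doing so, let them regenerate for 24 to 48 hours before overlaying with hygromycin, including in the sugar screen. Repeat the kill curve on regenerating protoplasts in the osmotic medium, and use the lowest clean dose.

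Nucleases could also be destroying the DNA, which would explain why more didn't help while protein-protected T-DNA worked. Incubate plasmid with the final protoplast supernatant for 30 minutes and run a gel. If it smears, add two cold washes and carrier DNA or heparin.

The other possibilities are that your regrowth comes from hyphal fragments, or that DNA enters but rarely integrates. Dilute some protoplasts in water before plating. If the colony count barely drops, use younger mycelium and filter more finely. For integration, use 5 to 10 µg of linear cassette, and leave Cas9 out for now because its expression can be toxic.

The quickest way to separate these is to transform one batch with a GFP construct. Fluorescent cells after a day or two mean delivery works. Protoplast last year's Agro transformant too, and plate it on your selection: if it dies, selection is the problem, although survival doesn't rule out a need for recovery time.

If PEG still fails, try electroporating the protoplasts, or deliver Cas9 and the guide on T-DNA, since you know that route works and only preassembled Cas9 protein really rules it out.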